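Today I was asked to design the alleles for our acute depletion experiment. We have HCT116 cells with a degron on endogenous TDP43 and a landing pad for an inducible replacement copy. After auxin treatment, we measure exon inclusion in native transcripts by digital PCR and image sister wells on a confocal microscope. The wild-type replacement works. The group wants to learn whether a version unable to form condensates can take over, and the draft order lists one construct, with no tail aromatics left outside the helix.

I should order a mutant in which only the phenylalanines of the C-terminal disordered segments become serine, keeping the tryptophans, tyrosine and helix. That change blocks condensation and largely preserves skipping. The draft construct also loses the two tryptophans flanking the helix, which support splicing even though droplets form without them. Neither faster depletion nor more precise PCR could tell me which loss caused a defect.

My steps are these.

1. I will count each aromatic type outside the helix and check that the design covers every phenylalanine, the most abundant type. I will widen the substitution only if condensation persists.
2. I will make a separate mutant of the two tryptophans. Condensation with weakened splicing would expose their other role. How they help is unknown, and the tyrosine's individual contribution is unsettled.
3. I will image the variants at matched nuclear concentrations after depletion. If foci are too small to score, I can screen constructs with a fluorescent protein replacing the RNA-binding domains.
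4. I will test purified full-length proteins through and above roughly 5 micromolar, the physiological level. I need samples with and without RNA, because a little RNA can restore slight condensation.
5. I will titrate induction and compare function at equal abundance, including wild type, a disordered-domain deletion and an RNA-binding deletion. For each exon, I will calculate skipped copies divided by skipped plus included copies, and plot that against tagged protein level.
6. I will base the verdict on several endogenous targets in stable lines near normal expression. Native exons can tolerate mutations that cripple a reporter, so one readout is insufficient.

If the soluble mutant rescues, that argues against a need for condensation, whatever broader mutants do. Failure alone would be ambiguous. The design's support comes from one cultured line, so I must verify it in ours, and I will make no claims about submicroscopic assemblies, modest efficiency changes or neurons.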